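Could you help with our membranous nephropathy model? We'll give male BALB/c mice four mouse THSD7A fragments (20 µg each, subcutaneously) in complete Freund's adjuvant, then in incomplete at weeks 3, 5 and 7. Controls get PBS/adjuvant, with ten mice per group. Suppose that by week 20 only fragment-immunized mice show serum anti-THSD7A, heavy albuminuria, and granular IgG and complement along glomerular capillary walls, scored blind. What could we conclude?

My first question is whether repeated protein in strong adjuvant could cause deposits through circulating immune complexes, without antibody binding podocytes. The controls exclude adjuvant alone, though they lack protein. Still, serum sickness models generally need much larger, more frequent doses or a cationic antigen. Four 80 µg doses ending at week 7 seem unlikely to sustain heavy albuminuria at week 20, even allowing for an adjuvant depot. I'd also expect trapped complexes to favour the mesangium, whereas mouse podocytes display THSD7A along the capillary wall, where these deposits lie. Direct binding is much the likelier explanation.

Next I wonder whether the deposits are really subepithelial, since routine immunofluorescence can't firmly place them. The pattern and antigen both fit, so I see this as a matter of confirmation.

I'd conclude that the fragments broke tolerance to THSD7A and induced an autoimmune glomerular disease consistent with membranous nephropathy in male BALB/c mice. I'd complete the characterization with electron microscopy for subepithelial deposits and foot process effacement, plus THSD7A colocalization with IgG or testing of eluted glomerular antibody. The result wouldn't yet tell me which fragment matters or whether the deposited complement causes the albuminuria.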